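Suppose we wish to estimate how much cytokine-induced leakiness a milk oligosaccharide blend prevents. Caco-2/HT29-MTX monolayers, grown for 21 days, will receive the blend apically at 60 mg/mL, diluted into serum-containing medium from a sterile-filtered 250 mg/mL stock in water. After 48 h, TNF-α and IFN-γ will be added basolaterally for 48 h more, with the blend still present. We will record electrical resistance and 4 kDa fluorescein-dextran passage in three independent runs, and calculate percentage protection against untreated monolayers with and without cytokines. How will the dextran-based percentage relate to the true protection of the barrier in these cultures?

Your stock will make up 24% of the apical volume, so I would first consider the water and sugar together. Assuming an average molecular mass of 500 to 700, the blend adds roughly 85 to 120 mOsm/kg, while dilution removes about 70. That leaves the medium only mildly hypertonic, with somewhat more from any sialylated salts. Opening junctions osmotically generally takes a much larger excess, and the basolateral medium still supplies nutrients. The diluted salts could shift resistance readings a little, but should barely affect dextran passage.

Could four days at this concentration kill cells? To distort your percentage, it would have to create a leak comparable to a meaningful part of the cytokine effect. That is unlikely with mature intestinal monolayers and nearly isotonic, poorly absorbed sugars at a few times their concentration in milk. Substantial damage would also show as falling resistance during the 48 hours before cytokines.

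The remaining possibility is interference with the tracer. Fluorescein is sensitive to pH, but you read it in the buffered basolateral fluid, which little of the blend reaches. The sugars should not appreciably bind dextran, and their modest viscosity matters little when the junctions limit passage.

I would expect the dextran percentage to be a fair estimate of true protection against leakage of molecules this size. Calculate it as 100 × (cytokine flux − blend-plus-cytokine flux)/(cytokine flux − untreated flux), using the same assay buffer throughout. The resistance percentage need not match, because it reflects small-ion movement.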